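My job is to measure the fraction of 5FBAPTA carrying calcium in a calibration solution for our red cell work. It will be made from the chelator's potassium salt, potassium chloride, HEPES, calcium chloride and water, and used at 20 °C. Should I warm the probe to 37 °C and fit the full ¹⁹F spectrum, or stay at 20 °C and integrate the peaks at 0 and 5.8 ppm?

Two integrals give a true fraction only if nothing belongs outside them. Selective readouts can conceal an extra form, as when primers for a cattle mycoplasma's parC gene return a normal sequence while missing a mutated second version.

In red cells that would matter. About a third of the chelated calcium seems to be tied up with protein and is invisible at 20 °C, which is why uptake work calls for washed lysates at 37 °C and inclusion of the broad 7.3 ppm peak.

But such a complex needs protein, or at least something from a cell, and my tube will hold only chelator, salts and buffer. There is no partner to bind. I'll record a relaxed spectrum at 20 °C and divide the 5.8 ppm area by the sum of the two.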